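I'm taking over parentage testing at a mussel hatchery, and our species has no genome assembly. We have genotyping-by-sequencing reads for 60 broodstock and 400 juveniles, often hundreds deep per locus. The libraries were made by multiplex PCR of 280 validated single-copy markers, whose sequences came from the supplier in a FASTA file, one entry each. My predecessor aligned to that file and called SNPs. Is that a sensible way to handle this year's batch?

Yes, keep your predecessor's workflow.

Deep sequencing without a genome does call for care when you must discover the loci from restriction fragments and match them across animals. In that job, cstacks may quietly lose many of the tags that animals share. The remedy is to pass their labelled consensus sequences through ustacks together at a minimum depth of one, select widely shared tags, and reduce those matching at 98% or more to one representative.

Your loci, however, were fixed by the PCR primers, and each already has exactly one reference entry. There is no merging stage at which a marker could vanish, and no duplicate entry to draw away one allele's reads.

Trim the adapters and primers, align to the supplier's FASTA with Bowtie 2, and call genotypes jointly with GATK. Skip duplicate removal, because amplicon reads share their starting positions by design. Drop poorly covered animals and markers, inspect allele balance, and watch for null alleles caused by variation under the primers. Then assign parents with a model that allows for some genotyping error.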